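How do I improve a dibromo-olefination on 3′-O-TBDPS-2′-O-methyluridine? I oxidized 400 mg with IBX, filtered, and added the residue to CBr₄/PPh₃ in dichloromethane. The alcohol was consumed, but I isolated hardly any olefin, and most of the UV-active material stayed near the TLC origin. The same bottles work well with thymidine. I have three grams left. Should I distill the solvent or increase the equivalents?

Save those three grams until you have put a benzoyl on uracil N3. Thymidine tolerates this chemistry with a bare base, whereas 2′-O-methyl and 2′-fluoro uridines can be diverted into a polar product that does not respond to warming or longer stirring. One explanation is that their C3′-endo conformation holds the aldehyde near enough to react with uracil. The byproduct's structure is not established, so treat that as a hypothesis and test the following route on a small batch.

1. Convert your free 5′-alcohol to its dimethoxytrityl ether. Otherwise, benzoyl chloride will acylate that position too.
2. Dissolve it in pyridine and add 1.8 equivalents of diisopropylethylamine and 1.5 of benzoyl chloride. Leave it for 3–4 hours at room temperature and work up. This is the decisive change.
3. Remove the trityl using 3% trichloroacetic acid in dichloromethane with 3 equivalents of triethylsilane. After an hour, wash with bicarbonate and chromatograph.
4. Proceed only if NMR shows no imide NH and a benzoyl carbonyl around 168–170 ppm.
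5. Behind a shield, heat with 2.5 equivalents of IBX in acetonitrile for two hours, with the bath at 85 °C. Chill, filter and coevaporate with dry acetonitrile. Keep the aldehyde crude.
6. Combine 2 equivalents of CBr₄ with 4 of PPh₃ in dichloromethane at 0 °C for 30 minutes. Drip in the aldehyde, then give it two hours at room temperature.
7. Perform an aqueous workup, precipitate the phosphine oxide from cold ether, and purify on silica with hexane and ethyl acetate.

The product should have a vinyl doublet around 6.25 ppm in CDCl₃ (J about 9 Hz) and a 1:2:1 isotope cluster. Expect roughly half yield for steps 5–7, or a third from the trityl ether. If the origin spot dominates again, check for benzoyl loss. For oligonucleotide synthesis, keep the benzoyl, since the final ammonia step removes it.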